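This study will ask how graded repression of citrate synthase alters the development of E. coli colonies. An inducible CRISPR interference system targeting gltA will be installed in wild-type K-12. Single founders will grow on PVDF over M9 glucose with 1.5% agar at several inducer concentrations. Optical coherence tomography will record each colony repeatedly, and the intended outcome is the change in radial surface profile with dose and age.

**Strains.** All knockdown and nontargeting control strains will be built in one ΔfliC parent. Cells with flagella can move on the membrane regardless of the firm agar beneath it. The resulting asymmetry belongs to the colony itself, so tomography will record it too, and radial averages could conceal a modest dose response. Eliminating flagellin yields consistent, axially symmetric growth. The adhesin genes flu and fimA will be retained, as their deletion is unneeded and could affect morphology.

**Validation.** Support for this choice is limited to images under one culture condition, and the gain in precision is unknown. We will first scan wild-type and ΔfliC colonies at 24 hours. Radial averaging will proceed once ΔfliC shows circular footprints, similar sections at different angles, and agreement among independent cultures.

**Comparisons.** Height, diameter and local slope will be extracted from the outer surface. Each dose will be compared with the nontargeting control at the same dose, age and agar volume, with repeated scans grouped by colony and culture.

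**Scope.** We will draw no conclusions about motility or structures that require flagella.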